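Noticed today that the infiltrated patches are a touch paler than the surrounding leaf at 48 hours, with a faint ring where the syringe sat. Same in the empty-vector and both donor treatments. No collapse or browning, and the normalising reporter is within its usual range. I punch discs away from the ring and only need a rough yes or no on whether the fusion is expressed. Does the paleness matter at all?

No, not for a yes or no on expression. Slight paling at 48 hours is a normal response to infiltration and Agrobacterium, and the ring is just a pressure mark from the syringe. The empty vector looks the same and your normaliser is in range, so nothing suggests that the fusion is harming the tissue.

Carry on punching away from the ring and harvest at your usual time. Compare with empty-vector discs, ideally from the same leaf, and call it expressed if the signal is consistently well above that background.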